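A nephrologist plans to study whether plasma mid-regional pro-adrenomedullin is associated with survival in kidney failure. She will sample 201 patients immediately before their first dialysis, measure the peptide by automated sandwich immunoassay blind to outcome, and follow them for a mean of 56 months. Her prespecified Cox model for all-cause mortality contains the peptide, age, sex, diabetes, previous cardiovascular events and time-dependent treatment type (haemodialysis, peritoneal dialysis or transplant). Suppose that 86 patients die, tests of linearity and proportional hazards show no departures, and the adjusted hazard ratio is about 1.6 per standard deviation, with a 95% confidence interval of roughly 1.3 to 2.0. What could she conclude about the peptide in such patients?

The information in a Cox model depends mainly on the number of deaths, so it is worth checking whether 86 can support this one. The peptide, age, sex, diabetes and previous cardiovascular events each take one coefficient, and the three treatment types take two, making seven. That gives about 12 deaths per coefficient. Serious overfitting would be a concern with only a few deaths per coefficient, or with variables chosen by searching the data. Here the number is adequate and the model was prespecified, so any inflation should be small beside the width of the confidence interval.

The rest of the design supports taking the estimate at face value. Samples were drawn at the same clinical stage, the assay was blind to outcome, and updating treatment over time avoids crediting transplantation with the survival that preceded it. The diagnostics give no reason to reject a single hazard ratio across concentrations and follow-up. The interval lies well above 1, and even its lower end represents a meaningful association.

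She can conclude that, in patients starting dialysis, higher plasma mid-regional pro-adrenomedullin is a prognostic marker for all-cause mortality, independently of age, sex, diabetes, previous cardiovascular events and treatment type. Each standard deviation increase is associated with about a 60% higher hazard of death, with the data compatible with an increase of roughly 30% to 100%.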